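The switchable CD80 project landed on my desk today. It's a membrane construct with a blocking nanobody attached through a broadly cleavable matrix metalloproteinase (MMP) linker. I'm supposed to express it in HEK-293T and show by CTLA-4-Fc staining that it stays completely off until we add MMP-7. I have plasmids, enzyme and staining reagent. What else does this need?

"Completely off" means I need different cells. Ours make MMP-2, -11, -15, -16 and -17, enough to expose nearly all the CD80 unaided. Marimastat would only get me partway. I'll knock out all five with Cas9, using three guides each, then sort single cells and sequence every target. That costs weeks, and the evidence is slim, with mixed findings elsewhere, so first I'll try an equal-length 3C protease linker. If only the MMP version stains without enzyme, I'll start editing. In the finished clone, both should stay equally dark until digested.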